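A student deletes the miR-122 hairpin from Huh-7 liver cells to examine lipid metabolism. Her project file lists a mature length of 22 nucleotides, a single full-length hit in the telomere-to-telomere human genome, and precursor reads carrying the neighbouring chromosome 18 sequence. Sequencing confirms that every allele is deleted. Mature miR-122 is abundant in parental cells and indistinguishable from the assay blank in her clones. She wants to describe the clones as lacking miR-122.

**1. What does the single hit in a complete genome tell you?**

Together with the precursor reads, it identifies chromosome 18 as the source. Accidental matches are also unlikely at this length. Their expected number is 2G/4^L, where G is genome size and L is RNA length, giving about 0.0004.

**2. When might deleting an annotated hairpin leave another source intact?**

This can happen when the mature sequence also occurs in ribosomal DNA, most of which is absent from older references. For example, miR-1275 and miR-4466 are assigned to chromosome 6 but match transcribed ribosomal repeats too. Such hits are only candidates, because a transcribed repeat need not produce mature microRNA. Reports conflict, so check any such case by measuring the RNA after deletion.

**3. Is her description justified?**

Yes. Her RNA has no competing match, and she has already compared mature levels in confirmed clones and parental cells. Mapping nascent transcription across the repeats would add nothing to this decision. She can report the clones as lacking miR-122 and begin her lipid measurements.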